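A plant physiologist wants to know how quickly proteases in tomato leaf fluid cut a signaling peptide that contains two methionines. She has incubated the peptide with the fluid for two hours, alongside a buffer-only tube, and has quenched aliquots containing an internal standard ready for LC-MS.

Record the oxidized full-length ions and add their areas to the unmodified peptide's. The reason follows from a mass balance. Each molecule stays unchanged, gains oxygen, or is cut, so uncleaved = unmodified + oxidized. Each oxygen moves the signal by 15.999/z at charge z, and nearly half the peptide can move within two hours. Assuming similar responses, R = (unmodified + oxidized areas)/internal standard area, and percent uncleaved = 100 × R(t)/R(0). Measure this in every aliquot. The buffer tube cannot supply a correction, because oxidation may depend on the leaf fluid itself.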